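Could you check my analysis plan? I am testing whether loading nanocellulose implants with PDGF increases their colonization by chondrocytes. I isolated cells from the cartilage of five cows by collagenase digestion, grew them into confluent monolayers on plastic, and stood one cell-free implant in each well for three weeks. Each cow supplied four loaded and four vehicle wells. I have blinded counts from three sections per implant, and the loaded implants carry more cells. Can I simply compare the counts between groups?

Implant counts can mislead when the cells come from cultured pieces of cartilage, whose articular surface erodes over weeks and apparently lets chondrocytes loose. A treatment that protects the tissue can then look like a poor recruiter, so erosion must be scored alongside the cells. Reports of this vary among labs, and anyone using explants should check it in their own sections.

Your cells, however, were already freed by digestion and grown on plastic. There is no articular surface to erode or protect, so go ahead with the direct comparison.

Average the three sections for each implant, then average the four implants in each condition for each cow. Subtract vehicle from loaded to obtain five differences. Plot them and report their mean with a 95% confidence interval, using a paired t-test if you want a test. The cow is your independent unit.

A consistent increase supports greater colonization with PDGF. Use that word in your report, because migration, attachment and proliferation can all add cells over three weeks.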